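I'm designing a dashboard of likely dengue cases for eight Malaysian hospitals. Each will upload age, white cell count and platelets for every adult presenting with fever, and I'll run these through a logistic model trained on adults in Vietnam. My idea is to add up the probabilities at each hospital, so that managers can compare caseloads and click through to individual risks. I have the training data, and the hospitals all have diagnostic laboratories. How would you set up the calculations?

Each hospital's uploads come from its own mixture of dengue and other fevers, while the model's probabilities reflect the mixture it was trained on. Summing them has little bias overall, but can be far out at one hospital, which undermines your comparison. Expectation-maximisation won't rescue it, as its prevalence estimates are typically about a fifth too large in such transfers.

Base the caseloads on confirmed diagnoses. Where testing everyone is impractical, try consecutive febrile adults first, irrespective of score. Roughly 100 per hospital give a 95% margin of ±10 percentage points, and 400 give ±5. Multiply each hospital's confirmed prevalence π, and its interval, by its fever attendances for that period.

For individual risks, calculate logit(q) = logit(p) + logit(π) − logit(t), with p the prediction, t the training prevalence and logit(x) = ln[x/(1 − x)]. A sampled π is not proven to help, so compare calibration and cross-validated deviance (−2 × log-likelihood) on at least 100 consecutive diagnosed adults per hospital, estimating π without the held-out patients. Display q wherever deviance falls, and mark hospitals still awaiting diagnoses as uncalibrated.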